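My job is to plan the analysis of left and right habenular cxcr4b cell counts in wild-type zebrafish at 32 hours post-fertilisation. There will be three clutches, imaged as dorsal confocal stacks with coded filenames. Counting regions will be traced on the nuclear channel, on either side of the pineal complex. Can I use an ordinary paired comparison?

Counting by one marker makes me pause, since any other lineage expressing it can swell the total. At 28 hours, pineal projection neurons give bilateral cxcr4b patches that pass for habenulae, even in mutants lacking the progenitors. That is why loss is scored at about 36 hours and confirmed with brn3a at 48. Such cells could make my counts look more symmetric.

But they would have to enter the count, and my regions are defined by anatomy, with the pineal outside them. I'll go ahead with the paired analysis, taking one left-minus-right difference per embryo and including clutch as a block.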